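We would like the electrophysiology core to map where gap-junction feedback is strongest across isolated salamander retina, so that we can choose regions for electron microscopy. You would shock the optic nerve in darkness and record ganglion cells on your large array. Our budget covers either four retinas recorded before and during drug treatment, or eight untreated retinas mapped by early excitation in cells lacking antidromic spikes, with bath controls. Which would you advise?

Your second option uses the size of an evoked response as a stand-in for the strength of a connection. Response size also depends on how ready the receiver is to respond, and heavy stimulation may itself change that readiness. Replication cannot separate the two, since the ambiguity recurs in every sample.

On your map, a bright patch might simply contain cells that become especially excitable after a nerve volley. They could lack antidromic spikes and be indifferent to bath shocks all the same. The map could exaggerate coupled territory and send you sectioning in the wrong places.

We advise the four treated retinas. In this species, a gap-junction blocker spares the brief excitation while generally eliminating the slower suppression. Changed intrinsic excitability is one possible reason for the spared firing, and suppression is the better guide to circuit feedback.

We would select cells above 1 Hz and deliver 100–200 shocks at intervals of 1–1.5 seconds, then repeat with the same cells in 100 µM meclofenamic acid. You would receive separate maps for the excitation over tens of milliseconds and the suppression over hundreds, each with and without drug. Choose your microscopy regions from those where suppression is clear beforehand and lost under blockade, and give no weight to excitation that persists.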